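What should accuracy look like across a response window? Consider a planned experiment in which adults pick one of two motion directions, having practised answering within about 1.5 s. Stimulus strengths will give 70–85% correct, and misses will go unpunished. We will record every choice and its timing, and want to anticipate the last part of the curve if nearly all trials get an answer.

Model evidence as starting at zero, with drift v and noise variance s² per second, until it reaches +B or −B. The odds of ending at the correct bound are exp(2vB/s²), so

P(correct) = 1/[1 + exp(−2vB/s²)].

Merely cutting off slow trials leaves B unchanged, predicting late accuracy above chance.

If people instead shrink B towards zero, P approaches 1/2 for every v. If they keep B but a fraction g of late answers are guesses, accuracy becomes (1 − g)P + g/2, which approaches 1/2 as g nears 1. Either possibility would also make misses rare, so their rarity cannot establish simple truncation.

Estimated accuracy in such tasks can indeed reach roughly chance at the deadline across difficulties. Which mechanism operates without penalties is unsettled, and laboratories obtain differing results.

Therefore count your misses, plot accuracy against response time with confidence intervals, and compare both with a fixed-bound fit that allows drift variability. Keep that model if it matches and its BIC is comparable to an urgency model's. If misses are fewer or the fall steeper, compare urgency with timed guessing and add deadline-free blocks.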